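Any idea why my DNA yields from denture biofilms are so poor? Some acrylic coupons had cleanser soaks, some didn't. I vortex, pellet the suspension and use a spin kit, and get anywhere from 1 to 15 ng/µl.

Most likely much of the biofilm is staying on the acrylic, with incomplete lysis a close second. Vortexing removes cells poorly from rough surfaces, and many spin kits barely open Candida or streptococci.

Vortex each coupon with glass beads in 1 to 2 ml of PBS for a minute, bath sonicate for five minutes, vortex again and pellet at 10,000 g for ten minutes. Then bead beat in lysis buffer with mixed 0.1 and 0.5 mm beads for three 45-second rounds, cooling between them, before proteinase K and the column. Without a beater, use lysozyme at 20 mg/ml for an hour at 37 °C, plus a lyticase step for yeast. Elute in 30 to 50 µl of warm buffer and measure by Qubit, since NanoDrop is unreliable this low.

To locate the loss, stain a harvested coupon with crystal violet beside a clean one, and extract one split suspension with and without beating.

If the low yields are mainly from soaked coupons, the difference may be real, because cleansers remove biomass and hypochlorite or peroxide damages DNA. Rinse all coupons well, quenching hypochlorite with thiosulfate. For sparse biofilms, lyse directly on the coupon or pool two or three. Keep your existing extracts, as 1 ng/µl is usually enough for qPCR or amplicon sequencing.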